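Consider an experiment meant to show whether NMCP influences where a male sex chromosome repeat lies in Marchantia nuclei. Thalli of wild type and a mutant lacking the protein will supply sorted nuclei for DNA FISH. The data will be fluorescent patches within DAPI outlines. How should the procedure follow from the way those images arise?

A visible patch requires target DNA, bound probe and fluorescence above background. Darkness therefore cannot establish that DNA is absent. Indeed, routinely fixed mutant nuclei retain this repeat yet look blank, while wild type lights up. Either binding or brightness could be the limiting requirement.

Reducing formaldehyde to 0.1% recovers the mutant patch. A fair comparison demands equal treatment, so wild type needs that concentration too. Chromosome spreads independently test for the DNA. Hence, fix both sets of thalli identically at 0.1%, and take any persistent blank to spreads.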